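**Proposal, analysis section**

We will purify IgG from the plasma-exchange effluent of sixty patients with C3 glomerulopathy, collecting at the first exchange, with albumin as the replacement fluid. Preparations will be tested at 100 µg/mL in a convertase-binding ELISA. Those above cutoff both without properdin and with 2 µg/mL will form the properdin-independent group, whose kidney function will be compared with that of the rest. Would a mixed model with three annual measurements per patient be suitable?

**Review**

Contamination by donor antibodies is the usual objection to exchange effluent, but first exchanges against albumin avoid it.

The model is reasonable, provided that its groups mean what they say. Membership here depends on staying above a line after one limited challenge. Such a rule merges samples that hardly respond with samples that respond strongly but started high, and repeated outcome measurements cannot separate them afterwards.

The challenge is a properdin concentration below that in blood. With diluted serum or plasma, properdin-inhibited antibodies lose around half their binding at this dose and usually remain positive, though few have been characterized. I suspect the same of effluent IgG. Your independent group would then include antibodies that fail to stabilize the convertase in whole serum. Their clinical relevance is unknown, and including them could blur a real association.

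Please define the groups by function before fixing the analysis, because ELISA positivity with properdin is not evidence enough of independence. Test pre-exchange serum, mixed equally with normal serum, for stabilization with and without a properdin inhibitor. Confirm with the IgG in normal and properdin-depleted serum, comparing the size of the effects. Add a binding titration at zero, 0.5–4 µg/mL and higher properdin, with IC50 references established locally for purified IgG. Enter inhibited antibodies as a separate category, and recalculate power for the resulting group sizes.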